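To find out whether neurons need the scaffold protein AKAP9 to regrow axons, you can express a fragment that dislodges it from the Golgi. That serves for early measurements. Over several days, though, the fragment reduces survival, and since dying neurons grow nothing, you overcount failures of regrowth.

Virologists, meanwhile, ask whether one virus keeps a second out of mosquito cells. In cells lacking antiviral RNA interference, a normally mild first virus can become destructive. The second then grows poorly, probably because its hosts are dying. Both treatments look specific after outlasting or overwhelming the cells that receive them.

Now help me with a timetable.

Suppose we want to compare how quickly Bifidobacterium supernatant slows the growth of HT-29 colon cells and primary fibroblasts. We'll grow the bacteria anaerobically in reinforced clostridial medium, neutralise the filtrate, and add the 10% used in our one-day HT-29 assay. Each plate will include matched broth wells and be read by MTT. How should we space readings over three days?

We've stretched a protocol in two directions, to longer times and to new cells, and either can let general injury masquerade as our effect. Three days of broth corresponds to prolonged fragment expression, and the fibroblasts may be our defenceless mosquito cells. We could end up reporting that bacterial products act faster on fibroblasts when the broth is responsible.

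That needs testing for this medium. We do know that plain MRS, another bacterial broth, can halve the MTT signal of bronchial BEAS-2B cells at around 3% in one day, and below 2% in two. H69 bile duct cells take roughly tenfold more. So you can't inherit a dose, and a matched control won't redeem one at which broth does most of the damage.

Book a broth-only pilot first. Give both cell types pH-matched broth from 10% down to about 0.06%, and read it daily. Then schedule your comparison at a concentration that keeps both near 90% viability or above through the last reading.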